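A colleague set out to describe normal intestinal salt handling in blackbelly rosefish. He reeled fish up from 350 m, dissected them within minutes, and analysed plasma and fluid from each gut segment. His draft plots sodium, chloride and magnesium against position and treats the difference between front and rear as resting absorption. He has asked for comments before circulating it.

These samples support only a description of post-capture chemistry. A few minutes of reeling can apparently push seawater into the anterior intestine, even without a swim bladder, elevating sodium, chloride and osmolality while diluting magnesium. That alone could resemble absorption.

He should keep another catch, if it survives, in aerated seawater at habitat temperature. Sampling should run from about nine days onward until values stabilise, always after at least four days without food or handling. Those fish provide the resting estimate, with his present data shown alongside as the capture-affected comparison.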